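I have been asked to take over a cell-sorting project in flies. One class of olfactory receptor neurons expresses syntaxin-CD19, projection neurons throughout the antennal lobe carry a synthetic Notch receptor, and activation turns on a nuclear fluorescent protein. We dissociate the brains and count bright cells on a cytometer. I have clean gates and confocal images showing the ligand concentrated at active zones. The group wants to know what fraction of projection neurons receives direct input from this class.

The cytometer will count any cell whose receptor was triggered, and dissociation destroys the anatomy that could expose a wrong one. The confocal images cannot reassure me. Syntaxin and neurexin fusions can be enriched presynaptically yet label neurons of other glomeruli, probably because leftover ligand acts at nonsynaptic contacts. My fraction could be too high even with perfect gates.

So the main job is to choose the ligand in intact brains, using cells I know should stay dark.

1. I will add two candidates, with the CD19 extracellular domain placed after the transmembrane segment of neuronal synaptobrevin or at the amino terminus of syndecan. These are the best starting points for glomerulus-specific labeling. I will pair them with a receptor carrying the neuroligin intracellular domain.
2. I will express each ligand in our donor class and keep the receptor in projection neurons across many glomeruli. A membrane-bound reporter will replace the nuclear one so that I can follow dendrites.
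3. I will count labeled uniglomerular neurons whose dendrites lie outside the donor glomerulus, scoring multiglomerular cells separately. Any ligand exceeding the driverless background is rejected, including our present one.
4. I will compare correctly labeled cells with the known number for that glomerulus, and stain for tagged receptor if some are missing.
5. I will try one and two ligand copies. Extra ligand may reveal more partners, but each dose needs its own count of wrong cells.
6. I will compare the passing ligands by the fraction of hemispheres showing each partner, and only then return to sorting.

The support for these fusions comes from a few glomeruli, and other labs report mixed results, so my own test decides. Any new partner remains a candidate until electron microscopy or paired recordings confirm it.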